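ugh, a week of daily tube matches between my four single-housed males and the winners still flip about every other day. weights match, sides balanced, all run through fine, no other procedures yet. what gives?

Most likely it's that they only meet in the tube. A few seconds a day can reveal a relationship but is probably too little to establish one.

First check your scores and videos. If only the middle two swap, you may already have a usable top and bottom. If everyone flips and losers back out without being pushed, there's little real contest.

In that case, keep them single and run a resident-intruder round robin. Each pair meets once in each male's home cage for 30 to 60 minutes under dim red light, making twelve encounters over about six days. Get protocol approval, and separate them if you see wounds or relentless chasing. Fleeing or fending more than the opponent predicts low rank, while attacks are a poor guide.

Then run all six tube pairings twice daily, reversing the order, for at least a week. Labs differ on whether strangers need these encounters, so check that winners now repeat well above half the time and ranks hold for at least four round robins straight.

Alternatively, house them together for about two weeks and retest. Previously isolated males can fight badly, so check with your vet and use a clean cage with two food and water sources. If they've been alone for weeks or are an aggressive strain like CD-1, starting with established cagemates is safer.

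If ranks still flip, try urine marking, with pairs across a mesh divider on filter paper for about two hours, viewed under UV. You can also report overall tube win proportion, but call it competitiveness rather than rank.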